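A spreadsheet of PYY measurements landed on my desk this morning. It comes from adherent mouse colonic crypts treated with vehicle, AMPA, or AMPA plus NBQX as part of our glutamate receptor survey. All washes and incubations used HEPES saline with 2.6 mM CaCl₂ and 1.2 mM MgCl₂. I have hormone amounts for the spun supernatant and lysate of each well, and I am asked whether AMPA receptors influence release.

Glutamate experiments on plated crypts can go wrong when Mg²⁺ is omitted to unblock NMDA receptors, because the crypts may detach and leave too little hormone in the lysate. These wells had 1.2 mM throughout, so that cause is absent. AMPA receptors also need no relief from Mg²⁺ block, so the buffer suited the question.

I will do the ordinary analysis, calculating 100 × supernatant / (supernatant + lysate) for each well. Then I will compare AMPA with vehicle within each preparation and see whether NBQX prevents any change.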